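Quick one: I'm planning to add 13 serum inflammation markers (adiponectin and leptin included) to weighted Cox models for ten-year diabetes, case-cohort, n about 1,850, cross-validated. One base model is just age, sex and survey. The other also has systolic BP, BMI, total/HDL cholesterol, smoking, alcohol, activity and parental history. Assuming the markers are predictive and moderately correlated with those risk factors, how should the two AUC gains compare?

Let's start with what each base model leaves unexplained. Age, sex and survey discriminate diabetes only modestly, so the panel gets credit both for its own information and for standing in for adiposity and dyslipidaemia. Leptin, in particular, largely tracks fat mass. Once BMI, lipids and the rest are included, that shared part is already counted, and each further improvement in ranking is harder to earn from a higher starting AUC. Moderate correlation still leaves room, though, especially for adiponectin, which carries information about insulin sensitivity beyond BMI.

Now suppose our cross-validation looked fine and the answer was wrong. We would look for something shared by every fold, such as case sera being assayed on separate plates or thawed more often than subcohort sera. The models would learn handling as though it were biology, inflating both gains. But nothing here suggests separate handling, and it would take a large artefact to overwhelm the real signal. Even then, the weaker model would usually gain more. A look at the plate map is enough.

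The other thing every fold shares is the absence of glucose or HbA1c. Some of our panel's gain could reflect dysglycaemia already present at baseline. That is quite plausible, and it limits any claim of improvement over a model with glycaemic testing, but it doesn't invalidate the comparison between the two models we have specified.

We should therefore expect both AUCs to rise, with a clearly larger gain over age, sex and survey. As rough estimates, that model might gain 0.08 to 0.15 from a start in the mid-0.60s, while the fuller model might gain 0.02 to 0.04 from around 0.80. The fuller model plus markers should still finish highest, and its smaller gain is our measure of what the panel adds beyond those conventional risk factors.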